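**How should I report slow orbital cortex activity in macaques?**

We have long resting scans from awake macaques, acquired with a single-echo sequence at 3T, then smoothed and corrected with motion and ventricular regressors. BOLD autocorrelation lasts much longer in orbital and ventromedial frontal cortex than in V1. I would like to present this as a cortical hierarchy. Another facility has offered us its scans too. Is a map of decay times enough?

First find out whether your map follows signal quality. You might expect weak signal to add white noise and hasten decay. In smoothed human 3T data, weak signal near the sinuses can instead accompany longer autocorrelation, perhaps through breathing, movement and drift. Human findings vary and macaque anatomy differs, so test this in your animals.

For each voxel, divide the mean before denoising by the temporal standard deviation to get tSNR. Fit a·exp(−bt) + c to the autocorrelation over roughly 100 seconds, and calculate the 0.1 crossing as ln[a/(0.1 − c)]/b. Flag fits with c ≥ 0.1. Plot crossing time against tSNR, looking for a downward slope.

Then accept those other scans, because they allow the most useful test. Regress crossing time on tSNR within each facility, align the residual maps to one template, and correlate them. A match supports organization beyond tSNR, though shared anatomical artifacts remain possible.

For the hierarchy claim, see whether frontal voxels still outlast V1 voxels with comparable tSNR. Put more faith in that order than in the seconds.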